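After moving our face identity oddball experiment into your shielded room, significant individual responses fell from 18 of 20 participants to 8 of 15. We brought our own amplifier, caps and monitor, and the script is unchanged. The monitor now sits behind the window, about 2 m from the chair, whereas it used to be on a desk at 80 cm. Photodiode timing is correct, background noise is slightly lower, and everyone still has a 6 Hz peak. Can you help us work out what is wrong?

The likeliest cause is that the faces now look too small. Moving from 80 cm to 2 m cuts their visual angle to 40%, so a face that was 7 degrees tall is now about 2.8. That still drives a 6 Hz response, but weakens the identity response enough for many people to miss significance, possibly because the detail that distinguishes identities is harder to see. With correct timing and lower noise, I would work through the following:

1. Restore the visual angle. Enlarge the faces and fixation cross 2.5 times in both dimensions, so a 10 cm face becomes 25 cm. At 2 m that is about 7 degrees, roughly where individual detection levels off. Check that the largest size in your variation fits the screen and that the images stay sharp.
2. Check vision at 2 m. Mild uncorrected short sight or computer glasses can be fine at 80 cm and blur at this distance. Ask for distance correction and test acuity from the chair.
3. Look through the window from the participant's position. Shielding mesh and reflections can reduce contrast or add moiré. Dim the lights on both sides, put the monitor square to the glass at eye height, and compare luminance with and without the window.

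The quickest test is to bring back three or four people who responded well before. In one session, record four sequences each at the current and enlarged sizes, in alternating order. Compare summed, baseline-corrected oddball amplitudes over occipitotemporal electrodes, which tell you more than pass rates in samples this small. Recovery with enlargement confirms size as the cause. If it is only partial, try the enlarged faces at 2 m with no glass in between to isolate the window. Check fixation task accuracy too, in case people are getting drowsy alone in the room.

If the images won't fit or the window is the problem, bring the monitor inside at 80 cm. Any added mains noise lies well above the harmonics you analyse.

Treat the 15 recordings as a separate viewing condition, without reading their missing responses as poor discrimination, and have the script calculate image size from degrees and measured distance from now on.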